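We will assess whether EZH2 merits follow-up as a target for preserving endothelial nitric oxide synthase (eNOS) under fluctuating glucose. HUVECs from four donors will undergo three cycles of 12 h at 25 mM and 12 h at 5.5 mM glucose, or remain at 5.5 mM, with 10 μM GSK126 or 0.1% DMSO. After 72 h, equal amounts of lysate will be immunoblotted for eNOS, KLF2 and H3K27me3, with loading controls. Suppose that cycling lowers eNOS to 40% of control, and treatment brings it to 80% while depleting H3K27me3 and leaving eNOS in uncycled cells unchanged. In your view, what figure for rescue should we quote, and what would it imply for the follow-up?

The figure should describe how much of the lost eNOS comes back. Cycling removes 60 percentage points and treatment restores 40, so the recovered fraction is (80 − 40)/(100 − 40). Quoting 80% would credit the drug with eNOS that was never lost. Because GSK126 leaves uncycled cells unchanged, the same baseline serves both arms, and a general rise in eNOS expression does not explain the recovery.

One could ask whether 10 μM GSK126, which competes with S-adenosylmethionine, is acting through other methyltransferases. That would require substantial inhibition of a second enzyme that also controls eNOS. However, the compound is roughly a thousandfold selective over most other methyltransferases and over a hundredfold over EZH1, and cellular methyl donor competes with it, so the nominal dose overstates its effective strength. Some EZH1 inhibition is possible, and H3K27me3 depletion shows engagement without proving exclusivity, but EZH2 remains much the likeliest explanation.

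The glucose step also adds about 20 mOsm/kg, or roughly 7%. That is unlikely to account for a 60% loss of eNOS, and it applies equally to the drug and vehicle arms, so it does not alter the rescue calculation.

I would quote about 67% rescue, worded as "GSK126 restored about two-thirds of the eNOS lost with glucose cycling, from 40% to 80% of control", with the interval calculated from the individual donors. That justifies following up EZH2, although it does not mean that exactly two-thirds of the loss is EZH2-dependent. Next, confirm it with EZH2 knockdown or an unrelated inhibitor, titrate GSK126 downwards, and include a mannitol arm. If KLF2 recovers too, examine H3K27me3 at the KLF2 and NOS3 promoters, and measure nitric oxide output to see whether the restored protein is functional.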